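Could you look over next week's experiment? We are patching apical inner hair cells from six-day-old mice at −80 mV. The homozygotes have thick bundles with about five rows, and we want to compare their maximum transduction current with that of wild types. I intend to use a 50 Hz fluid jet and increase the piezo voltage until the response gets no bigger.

The current you record comes only from channels the jet manages to open. Five-row bundles may split before all their channels respond, so your plateau could be falsely low.

Keep the sinusoid below damaging strength and play it twice, inserting a 100 ms push toward the tallest row. Begin the push near a quarter of peak drive, increasing it while the second response grows and the rows stay together. Divide the second peak-to-peak response by the first. Values above one suggest missed current. Compare genotypes using the largest reproducible responses. Evidence is thin, so confirm that omitting the push removes the gain.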